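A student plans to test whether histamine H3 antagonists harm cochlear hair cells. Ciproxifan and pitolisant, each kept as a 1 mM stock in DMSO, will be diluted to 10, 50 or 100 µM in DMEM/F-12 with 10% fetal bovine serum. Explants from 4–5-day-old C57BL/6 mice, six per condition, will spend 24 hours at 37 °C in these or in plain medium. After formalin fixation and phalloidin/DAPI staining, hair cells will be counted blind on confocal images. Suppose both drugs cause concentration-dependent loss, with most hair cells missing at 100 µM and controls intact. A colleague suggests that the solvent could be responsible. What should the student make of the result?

If I imagine this ending with the drugs wrongly blamed, I need something that reaches the treated explants, rises with dose and is missing from the controls. That takes me back to the dilution. From a 1 mM stock, 10 µM is a hundredfold dilution, 50 µM is twentyfold and 100 µM is tenfold. The cultures therefore contain 1%, 5% and 10% DMSO, while plain medium contains none.

Is that enough to matter? At around 0.1% I would largely dismiss the solvent. But 10% DMSO is roughly 1.4 M, a concentration used for freezing cells, and these explants sit in it for a day at 37 °C. I would expect severe membrane damage and hair cell death from that alone. Substantial injury at 5% is also likely, and even 1% cannot be assumed harmless. Serum would not protect against so much solvent. Intact controls show only that the dissection and culture were sound, and agreement between the two drugs is just what a shared solvent would produce.

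Could the drugs be toxic as well? They could, but these concentrations are far above the nanomolar range needed to block H3 receptors, so even genuine drug toxicity at 100 µM might be unrelated to H3.

I think the colleague is probably right: DMSO could explain the whole pattern and is the likeliest cause of the heavy loss at the top dose. The student cannot attribute it to either drug. I would repeat the experiment with much stronger stocks, such as 100 mM if solubility permits, or a water-soluble salt, holding DMSO at the same level of 0.1% or less in every well, including a vehicle control. Running 1%, 5% and 10% DMSO alone would test the original result directly. Only loss beyond the matched vehicle would count as a drug effect.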